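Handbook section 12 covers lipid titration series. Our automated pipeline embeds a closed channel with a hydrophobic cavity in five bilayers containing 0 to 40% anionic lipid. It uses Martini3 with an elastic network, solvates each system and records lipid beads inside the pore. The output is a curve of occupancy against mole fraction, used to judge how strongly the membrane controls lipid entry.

A curve taken straight from the pipeline may show a dependence that the fully closed channel lacks. The model can retain water where an atomistic pore would lose it, and drying can raise occupancy while flattening the curve.

1. Build every titration point both wet and dry, because extra compositions cannot reveal a hydration effect.
2. In the dry series, remove cavity water and apply V = ½k(R − r)² to water at distances r < R from the cavity centre. Lipids must remain free to enter. Tune R and k so only the cavity dries.
3. Restrain the backbone at about 1 kJ/mol/nm² in both series and check alignment, because the sphere is stationary.
4. Collect tens of microseconds per condition, using independent builds to obtain error bars.
5. Tally water, headgroups, tails and distinct lipids, since a few headgroups amid water do not establish block.
6. Plot two curves, because their slopes may differ.

Support comes from a single channel, so measure hydration with your own network and compare with atomistic data where possible.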